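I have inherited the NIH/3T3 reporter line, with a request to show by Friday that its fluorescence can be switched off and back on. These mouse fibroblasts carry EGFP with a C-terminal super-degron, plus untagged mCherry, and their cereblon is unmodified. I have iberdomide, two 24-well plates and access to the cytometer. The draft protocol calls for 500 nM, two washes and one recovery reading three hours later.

I can see why someone chose 500 nM, since mouse cereblon recruits substrates poorly. But that single reading would fool me. At this concentration the signal climbs for about three hours and has slipped back by six, and the extra wash does not prevent it. Leftover drug might be responsible, although that is unproven.

Do I need so much? At 10 nM, the reporter should halve about every half hour and be nearly nine-tenths gone in six hours. More drug buys very little speed.

I will therefore centre the plates on 10 nM for 6 h, with 1, 3 and 30 nM alongside, and wash out every dose. I also need identically washed vehicle wells and wells left in drug. I will sample before dosing and at 0, 3, 6 and 24 h after washing. Using geometric means from mCherry-positive cells, I will calculate (EGFP − background)/mCherry and divide by vehicle.

My choice will be the lowest adequately depleting dose whose later values stay near or above its 3 h value. I should promise only about 70% restoration.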